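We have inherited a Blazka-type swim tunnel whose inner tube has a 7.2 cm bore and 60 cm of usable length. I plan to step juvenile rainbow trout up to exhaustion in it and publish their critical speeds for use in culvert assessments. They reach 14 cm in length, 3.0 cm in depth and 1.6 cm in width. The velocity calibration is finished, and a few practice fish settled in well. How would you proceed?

The bore is what catches my eye, because your trout fill about 9% of it. In a round tube of diameter D, that fraction is b = body depth × body width / D². Although convention accepts anything below 10%, critical speed at your value can fall short by a fifth or more. The likely causes are faster flow along the flanks and a cramped stroke, which appears well before the tail reaches the wall. Solid-blocking corrections win back only around a fifth of the loss.

I would change tubes before collecting data. Use D = √(depth × width / b) and round up. For culvert figures, take b = 0.02, which means a 16 cm bore. A 10 cm bore is the fallback, just inside 5%. Your present length is fine, as it exceeds four body lengths.

These targets come from young carp, and 5% has not been shown to be safe. Before trusting the fallback, swim size-matched trout in both new bores, calibrating each and keeping the steps and exhaustion rule identical.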